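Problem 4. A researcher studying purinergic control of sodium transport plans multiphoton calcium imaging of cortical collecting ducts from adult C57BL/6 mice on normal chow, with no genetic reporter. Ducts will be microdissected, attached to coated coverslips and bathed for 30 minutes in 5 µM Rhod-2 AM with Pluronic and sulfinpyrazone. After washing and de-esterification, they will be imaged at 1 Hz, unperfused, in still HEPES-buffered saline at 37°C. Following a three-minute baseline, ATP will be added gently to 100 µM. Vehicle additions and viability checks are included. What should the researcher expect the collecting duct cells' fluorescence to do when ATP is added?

Start with the signalling pathway. Mouse cortical collecting duct cells carry P2Y receptors, notably P2Y2, which couple through Gq and phospholipase C to release calcium from the endoplasmic reticulum, followed by calcium entry. A concentration of 100 µM ATP is ample to activate them. Rhod-2 brightens when it binds calcium, so the provisional prediction is an increase. The preparation must then be checked for anything that would block or reverse it.

Consider access first. An unperfused duct has a largely collapsed lumen, so bath ATP reaches mainly the basolateral surface. Purinergic calcium responses can be evoked from that side, and the basement membrane is no serious barrier to a small nucleotide. Lack of flow removes flow-evoked signals but leaves this route intact. Surface nucleotidases will consume some ATP, though a few ducts cannot quickly deplete the bath.

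Next consider the dye. Rhod-2 AM is positively charged and tends to accumulate in mitochondria, so the signal may be partly mitochondrial, particularly in the mitochondria-rich intercalated cells. However, mitochondria take up calcium when nearby stores release it. This could slow and prolong the response without changing its direction. Sulfinpyrazone helps retain the cytosolic dye, and although it may affect anion pathways, added ATP does not need them to reach its receptors.

Finally consider the animals. C57BL/6 mice carry a P2X7 variant with reduced function, but the expected response does not depend on P2X7. Normal chow also gives no reason to expect loss of P2Y signalling. The duct does contain both principal and intercalated cells, so loading and response size will vary between neighbours.

The researcher should therefore expect fluorescence to rise within seconds of ATP reaching the duct, peak, and then decline over tens of seconds to minutes towards baseline or a lower plateau, with little change after vehicle. Imaging at 1 Hz will resolve this. The direction can be predicted with high confidence, the amplitude less precisely, and the experiment can go ahead as designed.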